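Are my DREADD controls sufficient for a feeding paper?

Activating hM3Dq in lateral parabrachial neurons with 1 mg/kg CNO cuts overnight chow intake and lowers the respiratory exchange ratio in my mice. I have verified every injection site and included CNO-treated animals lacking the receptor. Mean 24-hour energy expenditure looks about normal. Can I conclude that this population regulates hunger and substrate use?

Not yet. Overdriving correctly targeted neurons can make mice nearly torpid, giving both results while every control stays clean. A daily mean can also bury a two-hour slump in expenditure, so replot it hourly.

Then repeat with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg, adding temperature readings at 0, 2 and 24 hours. Build the paper on the weakest dose that changes feeding without cooling the mice or reducing expenditure. If you cannot rerun it, state your dose and acknowledge that torpor-like suppression remains possible.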